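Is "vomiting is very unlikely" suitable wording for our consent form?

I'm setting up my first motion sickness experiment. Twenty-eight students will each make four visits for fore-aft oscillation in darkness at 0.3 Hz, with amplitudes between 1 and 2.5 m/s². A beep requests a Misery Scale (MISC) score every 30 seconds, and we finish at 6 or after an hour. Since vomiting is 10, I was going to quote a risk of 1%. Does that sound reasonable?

Best answer: No. With that design, expect roughly a quarter of your students to retch or vomit at least once. That is 28 × 0.25, or about seven people.

MISC ranks symptoms without saying how long each lasts. Somebody can hover at a low score, announce mild nausea, and be retching before your next beep. Most will reach your cutoff, too: around two thirds within an hour at the gentlest setting, and nearly all at the stronger ones.

Your main decision is whether you can accept vomiting. If you can, keep 6 and write something like, "Retching or vomiting can happen suddenly, even after motion stops, and may affect about one in four people over the visits." Allow 6–25% for any single visit, and organise bowls and cleaning time around the top figure.

If you cannot, end each run at the first score of 5 or more. Choose 4 if prevention matters more than data. Both are unvalidated precautions, so promise nothing. Either way, tell students to speak up the moment anything changes.

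Never grant extra minutes because a curve looks flat. The usual fast-and-slow-pathway models level off by construction and miss abrupt worsening. Fit MISC = a·t^b for each student, with t as exposure time. An exponent above 1 flags acceleration and especially poor forecasts, but a lower one is no assurance.

Shorter runs remain useful. Final score divided by duration summarises a steady rise, and model fits through MISC 3 can indicate susceptibility, whereas fits ending at 2 tell you little.

Finally, run a pilot and keep observing after the platform halts. Tally events by student and by visit, and reduce the cutoff if necessary. No events in n people still permits about 3/n, so twelve uneventful volunteers would settle little. The evidence behind my figures is limited, largely to susceptible young men, and your rate could differ considerably.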